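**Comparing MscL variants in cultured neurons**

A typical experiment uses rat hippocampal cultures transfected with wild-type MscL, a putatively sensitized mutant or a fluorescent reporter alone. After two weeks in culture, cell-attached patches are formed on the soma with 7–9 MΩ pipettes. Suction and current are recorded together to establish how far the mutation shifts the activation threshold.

The result depends chiefly on which responses are scored. Fresh patches often give partial responses, seen as bursts of small events. With repeated suction these tend to give way to full responses, which have greater amplitude, less noise and sharp closure on release. A sensitized mutant may resemble wild type in its partial responses yet need little more than half as much suction for full ones. Dismissing this change as drift conceals the mutation's effect.

Ramp to about 150 mmHg, release, allow recovery and repeat until several full responses are obtained. Begin with about ten cycles, and standardize timing and the cycle limit in pilots. Classify sweeps without knowing variant or pressure, excluding those that do not return to baseline. Measure pressure at current onset, average by class within each patch and compare full thresholds across cells. List partial thresholds, conversion cycles and the unconverted fraction separately. A partial threshold must never replace a missing full one.

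This procedure has had little validation. Confirm that full thresholds plateau, that excised patches agree with them and that reporter-only neurons lack comparable currents.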